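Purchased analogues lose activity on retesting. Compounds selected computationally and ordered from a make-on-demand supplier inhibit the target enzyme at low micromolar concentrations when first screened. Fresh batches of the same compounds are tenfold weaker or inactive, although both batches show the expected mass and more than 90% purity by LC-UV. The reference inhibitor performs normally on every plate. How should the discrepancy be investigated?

Suspect an active contaminant in the first batches, most likely a metal left from synthesis. Palladium, copper and zinc can inhibit enzymes while escaping LC-UV detection. A potent or reactive organic impurity is the next candidate, since 1% of a 30 nM inhibitor gives an apparent IC50 of about 3 micromolar.

First run full concentration-response curves for old and new batches on the same plate, including the original DMSO stocks and fresh solutions of both solids where available. Save some original material for analysis, and ask the supplier whether the route, purification or salt form changed.

If the old batch remains active, retest it with EDTA at about 100 micromolar or TPEN at 10 to 50 micromolar, alongside chelator-only controls. Loss of inhibition points to metal. For a metal-dependent enzyme, treat the sample with a scavenger resin instead and check compound recovery. Confirm by ICP-MS on both batches and by testing the corresponding salts at the measured levels. Include wells with 0.01% Triton X-100 to check for aggregation, and a preincubation series to reveal reactive species.

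Then repurify the original by HPLC and assay all fractions. Activity that disappears or separates from the main peak implicates a contaminant. If only the aged stock is active, look for a degradation product. If activity follows the main peak, compare batches by NMR and, where relevant, chiral chromatography, because isomers share a mass. Also measure the concentration in assay buffer, since a more crystalline new batch may have dissolved incompletely.

If the original stock is now inactive too, examine its stability and any changes in enzyme lot, detergent or reducing agent, which the reference inhibitor might tolerate.

Advance only compounds whose activity survives purification and is confirmed by an orthogonal method. Keep the suspect results out of model training, but identify any potent organic impurity, as it could be a better lead.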